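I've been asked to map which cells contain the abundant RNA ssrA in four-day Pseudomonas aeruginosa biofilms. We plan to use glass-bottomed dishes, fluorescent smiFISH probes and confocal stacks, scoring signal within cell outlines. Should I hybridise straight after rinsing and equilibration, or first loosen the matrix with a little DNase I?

Probing anything in a dense assembly makes me wonder about access, since a covered target reads as a missing one. Aggregated proteins can seem to lack their lipid anchor in a detergent separation, probably because clumping buries it. In these biofilms, matrix mRNA is hidden by the extracellular DNA bound to it, and needs partial digestion before probes can find it.

But that requires the RNA to be complexed with the fibres. Mine is inside cells, where the fibre DNA can't be paired with it, and ssrA should label cells and leave fibres dark anyway. Digestion would only disturb the architecture I'm mapping. I'll take the first route, with the cells fixed and permeabilised so that probes can enter: rinse, equilibrate, hybridise overnight at 37°C and image.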